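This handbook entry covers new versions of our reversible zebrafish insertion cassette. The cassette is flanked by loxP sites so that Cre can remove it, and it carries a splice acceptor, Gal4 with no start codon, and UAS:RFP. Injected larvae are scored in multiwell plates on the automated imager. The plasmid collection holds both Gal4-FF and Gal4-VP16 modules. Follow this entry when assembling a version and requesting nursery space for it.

1. Build with Gal4-VP16. Fusion-only Gal4-FF can leave small screens without lines, while VP16 toxicity has not been evident in such fusions.
2. Inject any weaker version alongside it, using 25 pg of plasmid with and without 25 pg of transposase mRNA. Evidence from one backbone needs checking in ours.
3. Image on day three with autoexposure off, because automatic adjustment hides dimness.
4. Request space only if controls are dark and 20–30% of transposase-injected larvae are bright. Redesign dimmer versions, because more founders may not compensate.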